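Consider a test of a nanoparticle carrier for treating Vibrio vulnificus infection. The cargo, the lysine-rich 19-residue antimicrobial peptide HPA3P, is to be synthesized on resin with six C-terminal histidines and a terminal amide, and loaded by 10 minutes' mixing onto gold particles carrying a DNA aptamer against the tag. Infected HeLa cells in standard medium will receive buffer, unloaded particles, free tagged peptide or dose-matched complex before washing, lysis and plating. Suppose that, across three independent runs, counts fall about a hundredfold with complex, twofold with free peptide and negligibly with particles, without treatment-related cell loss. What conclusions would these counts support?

The obvious reading is that the carrier makes the peptide much more effective against cell-associated V. vulnificus. At the same peptide dose, the complex leaves about 1% of the bacteria and free peptide leaves about 50%, a roughly fiftyfold advantage. Unloaded particles do almost nothing, and the fall cannot be attributed to losing infected cells.

Could the histidine tag undo that reading? Six residues are a substantial addition to nineteen and might alter folding or membrane binding. However, histidine side chains have a pKa near 6 and are mostly uncharged in culture medium, so the lysines still dominate the charge. More decisively, the free and loaded peptides are the same tagged molecule. Any gain or loss of intrinsic potency is present in both arms, and the difference between them still depends on adding the carrier. The tag would matter for a claim about the potency of untagged HPA3P, which this comparison does not require.

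The straightforward reading holds. Across three independent runs, loading tagged HPA3P onto aptamer-coated gold particles reduces recoverable bacteria in infected HeLa cultures by about two logs, far more than either component alone and without treatment-related cell loss. That is consistent with improved delivery of active peptide into the cells, and it justifies taking the complex forward to uptake, dose-response and animal infection studies.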